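# A methylation viewpoint close to a nuclear pore attachment site detects few distant contacts

In budding yeast, the number of long-distance contacts found by targeted methylation depends on how far along the chromosome the labelling enzyme sits from a nuclear pore attachment site. The enzyme is recruited to an inserted operator array, the viewpoint, and marks accessible DNA that comes near it. A viewpoint within about 3 kb of an attachment site detects several-fold to over tenfold fewer long-distance contacts (beyond 30 kb or on other chromosomes) than one about 6–9 kb away, while local contact counts stay fairly steady. Placing the array as close as possible to a pore-associated gene therefore gives a short list of partners, and a healthy local signal gives no warning of this.

The likely reason is that tethering restricts motion, so the viewpoint meets fewer loci, although a large array might instead weaken the neighbouring attachment. Either way, take distance from the pore site into account when comparing loci. Distance is not the only influence, and low counts can also reflect the locus or cell state.

For broad discovery, offset the array. Locate attachment sites by binding of the pore protein Mlp1, and measure the distance to the nearest peak in both directions. An offset of about 6–9 kb works with the LacI-M.CviPI methyltransferase fusion, 256 LacO repeats and two hours of induction with 2 nM β-estradiol. Viewpoints farther out also detect many contacts.

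Offsetting gives more contacts, but they are less specific and belong to the new position. Many are pore-associated regions that unrelated viewpoints also detect, so do not report them as missed partners of the original gene. A close viewpoint can still detect the most statistically significant interchromosomal partners seen from an offset one, including active co-regulated genes. Close placement is therefore reasonable to try when you want only a gene's nearest partners.

The effect isn't established for other anchors, enzymes, array lengths or organisms. In those settings, compare a close and an offset array at the same anchor, with matched induction, sequencing depth and no-array controls. Reproducibly more long-distance contacts from the offset array, with similar local counts, show that placement matters.

By default, for a broad survey around a yeast pore site, place the array about 6–9 kb from the nearest attachment and assign the contacts to that position. Within about 3 kb, expect few distant contacts even when the assay is working.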